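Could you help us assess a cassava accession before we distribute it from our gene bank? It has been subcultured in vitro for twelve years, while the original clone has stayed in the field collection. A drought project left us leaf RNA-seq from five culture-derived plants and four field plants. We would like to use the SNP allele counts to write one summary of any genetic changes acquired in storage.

Make five comparisons before writing that summary. Long-cultured plants may differ in their deletions or be chimeric, so a consensus could erase even a loss affecting most of your stock.

First, identify sites heterozygous in all four field plants. Next, examine each cultured plant individually for weakened or absent alleles across consecutive genes, retaining stretches found only once. Then test those stretches in DNA from dozens of plants, using roots, stems and leaves with field controls, and verify copy number. Insist on agreement among all five only when choosing point markers.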